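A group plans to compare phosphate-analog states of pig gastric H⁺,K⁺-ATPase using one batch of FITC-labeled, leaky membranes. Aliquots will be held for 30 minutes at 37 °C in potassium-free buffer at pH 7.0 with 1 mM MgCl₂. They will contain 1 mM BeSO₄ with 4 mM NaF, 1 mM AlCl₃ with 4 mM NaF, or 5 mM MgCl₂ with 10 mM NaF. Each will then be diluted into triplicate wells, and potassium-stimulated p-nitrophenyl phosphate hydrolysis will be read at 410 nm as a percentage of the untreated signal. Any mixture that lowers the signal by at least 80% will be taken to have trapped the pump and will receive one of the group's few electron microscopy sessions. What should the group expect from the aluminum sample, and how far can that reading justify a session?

We should start with what this mixture ought to do. Aluminum and fluoride form complexes that bind with magnesium at the pump's catalytic aspartate, mimicking the transition state of dephosphorylation. Potassium-stimulated p-nitrophenyl phosphate hydrolysis needs that same site, so trapping should suppress it.

Could the label have silenced the assay already? FITC blocks ATP binding but largely spares this phosphatase activity, and our untreated reference comes from the same labeled batch. Its small absorbance at 410 nm drops out of the potassium-dependent difference. Because the membranes are leaky, potassium can reach its luminal sites.

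Might we be seeing damage from aluminum itself? Uncomplexed aluminum at 1 mM could precipitate as hydroxide or aggregate membranes at pH 7.0. However, fluoride binds it strongly, and with four fluorides supplied per aluminum we expect mostly fluoride-containing complexes and very little free ion. Acidification is not an explanation if the mixture is at the stated pH. Magnesium fluoride is also an unlikely competitor, since aluminum ties up much of the fluoride and gives the more potent inhibitor.

Then we have dilution into the assay. Potassium could promote some release, but these complexes generally dissociate slowly, and recovery would make us underestimate trapping. Carried-over aluminum fluoride could keep acting in the wells, yet we have little reason to think binding would begin only there after 30 minutes under favorable conditions.

We should therefore expect the aluminum sample to lose at least 80% of its signal, and give it a session if it does. We can be fairly confident of strong inhibition through trapping, though less sure of the exact percentage, since triplicate wells test only the precision of one incubation. The reading justifies imaging a probable E2-P transition-state analog, while its precise conformation remains for the microscopy to establish.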